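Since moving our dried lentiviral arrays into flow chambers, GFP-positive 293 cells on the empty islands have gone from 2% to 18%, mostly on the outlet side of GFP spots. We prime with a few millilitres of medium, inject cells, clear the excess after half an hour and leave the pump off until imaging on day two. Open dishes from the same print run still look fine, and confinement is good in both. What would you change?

I'd stop flowing liquid over the array at seeding. Priming and clearing are both rinses, and the outlet-side bias suggests that they carry virus, or loosely attached cells bearing it, to downstream islands. Dried virus seems to stay largely in place if undisturbed. Cells can also collect virus during injection and settle further along. All of this can happen before the pump is switched off and with perfect cell confinement.

1. If the design allows, seed in the open dish and mount the array shortly before imaging, since established arrays tolerate perfusion. This is the option I'd trust most, because your open dishes already work.
2. Don't add a presoak to remove loose virus, as rinsing can itself spread it. Seed gently onto the dry array, leave it still for 30 minutes at room temperature and incubate in the same medium.
3. If you must seed in the chamber, fill it once, slowly, with the cell suspension itself and stop the flow completely. Close the ports to prevent siphoning and skip the clearing step, since the patterning already confines growth. Avoid recirculation, bubbles and back-and-forth pumping. Filling still creates flow, so this may only partly help, and check that the small volume keeps the cells healthy.
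4. If a downstream tail remains, print two- to threefold less virus, increase spacing along the flow and put different constructs in separate lanes.

To find the responsible step, take chambers from one print run and compare your current method, no priming or clearing, and priming in one direction with cell loading and clearing in the other. If the tail follows priming, virus is being deposited before the cells arrive. If it follows loading, concentrate on injection and clearing. Include an open dish as your 2% benchmark, and score upstream and downstream blanks separately.

If the tail survives even seeding in the open, look for cells detaching when flow starts and reduce the shear. Should the chamber still be unusable, reverse transfection with plasmids is a good fallback for 293 cells.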